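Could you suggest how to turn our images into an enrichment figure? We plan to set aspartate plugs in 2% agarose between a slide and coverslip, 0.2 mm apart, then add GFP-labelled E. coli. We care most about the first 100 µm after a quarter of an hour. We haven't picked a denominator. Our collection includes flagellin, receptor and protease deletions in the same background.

Start from the order of assembly: the solid goes in first, and the cells arrive afterwards in moving liquid. That liquid needn't replace the thin layer already lying against the solid, however thoroughly you mix beforehand. Whether a cell gets close then depends on how fast it travels unaided, as well as on what it senses.

Your flagellin deletion may look like the ideal indifferent strain, but it has lost the means of getting there. Such cells can leave an essentially empty band beside a plug, probably for this reason. With them as the denominator, even a strain that ignored aspartate would appear enriched, and the figure would grow without limit as their count approached zero.

Use a baseline that swims but doesn't respond. Run your responsive strain against a buffer-only plug, and the aspartate receptor deletion, after confirming that it swims, against an aspartate plug. Neither should accumulate appreciably, and the second also controls for consumption of the attractant.

Image everything at your 15 minutes, on opposite sides of about four independent plugs per condition. Put zero at the visible gel boundary, since the first cells may lie farther out. Count in bands parallel to the edge, no wider than 10 µm, and scale each profile to its distant plateau. Then divide the test profile by each swimming control, leaving out of any fluorescence ratio the bands with too few cells to rise above background.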